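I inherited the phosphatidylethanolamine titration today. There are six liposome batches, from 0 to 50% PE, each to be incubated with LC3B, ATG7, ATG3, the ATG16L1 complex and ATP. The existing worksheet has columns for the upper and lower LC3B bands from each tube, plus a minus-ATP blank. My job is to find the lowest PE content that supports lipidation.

What else could sit in that lower band? ATG7 makes soluble AMPylated LC3B regardless of PE, and it can co-migrate with LC3B-II, so my poorest liposomes could look productive. The blank loses both species and would hide this. I need a minus-ATG3 tube, where only the intermediate forms.

I'll spin the intact reactions at about 180,000 × g for 30 minutes, confirm that every batch sediments, and load matching proportions of pellet and supernatant. Only the pellet's lower band counts as lipidated, and I'll divide it by total LC3B across both lanes.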